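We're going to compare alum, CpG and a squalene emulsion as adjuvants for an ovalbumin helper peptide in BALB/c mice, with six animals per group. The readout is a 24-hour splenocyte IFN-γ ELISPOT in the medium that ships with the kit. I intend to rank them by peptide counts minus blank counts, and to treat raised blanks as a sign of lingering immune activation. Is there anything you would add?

Freeze spare splenocytes and inspect each mouse's blanks before ranking anything. Kit medium can raise no-peptide counts in only one immunization group, which could pass for an adjuvant's effect in vivo. Subtracting those counts may also shortchange that group's recall.

If any blanks are high, replate affected and clean mice for 24 hours, with and without peptide, in kit medium and in base RPMI without serum. Where only RPMI gives quiet blanks and the peptide response holds, call the background medium-dependent and rank all three adjuvants using RPMI.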